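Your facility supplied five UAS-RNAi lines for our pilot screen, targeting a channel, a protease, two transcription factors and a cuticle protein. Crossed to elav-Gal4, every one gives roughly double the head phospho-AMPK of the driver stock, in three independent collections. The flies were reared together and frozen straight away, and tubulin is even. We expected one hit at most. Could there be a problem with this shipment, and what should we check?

A faulty shipment is unlikely. Five unrelated targets giving the same result point to something the crosses share, and my first suspect is hairpin expression itself. Driving a hairpin in neurons can raise head phospho-AMPK roughly two- to threefold even when it has no fly target, and the driver stock cannot control for that. The mechanism is uncertain and the size may vary, so measure it with your own driver.

The second possibility is background or insertion site. Your experimental flies are hybrids with one copy of elav-Gal4, whereas the stock has its own background and usually two copies in females. The stock may simply have a low baseline. If your driver is the X-linked C155, also match sex and cross direction, since sons only inherit it from their mothers. Some VDRC KK lines carry an insertion at 40D that causes Gal4-dependent misexpression of tiptop. If yours are KK lines, check them with the published PCR test and include the 40D-UAS control.

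One round of crosses should separate these explanations. Cross the driver to a non-targeting hairpin, such as one against GFP, mCherry or luciferase, ideally of the same type and in the same vector and site. Cross it to the library's matching host strain too, which tests background but expresses no hairpin. Also cross two of the RNAi lines to a strain without Gal4, matched to the driver's background if possible. Run these beside the driver stock and two of your original crosses, using the same age and sex, and blot for total AMPK as well, since even tubulin does not exclude a difference in AMPK abundance.

If the host strain cross or the undriven lines are also high, background or driver dosage is contributing. If the rise needs both Gal4 and a hairpin, including the non-targeting one, it is a general effect of the RNAi system. Either way, use the driven control hairpin as your baseline and rescore all five, as a real hit could still be among them. Follow up any that stand clearly above both it and the other lines with a mutant, neuronal CRISPR or an RNAi-resistant rescue, since a second hairpin can reproduce the artifact.

Only if all those controls stay low would I verify the stocks by sequencing the inserts, then retest with independent hairpins from another library. Until then, count none as hits.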